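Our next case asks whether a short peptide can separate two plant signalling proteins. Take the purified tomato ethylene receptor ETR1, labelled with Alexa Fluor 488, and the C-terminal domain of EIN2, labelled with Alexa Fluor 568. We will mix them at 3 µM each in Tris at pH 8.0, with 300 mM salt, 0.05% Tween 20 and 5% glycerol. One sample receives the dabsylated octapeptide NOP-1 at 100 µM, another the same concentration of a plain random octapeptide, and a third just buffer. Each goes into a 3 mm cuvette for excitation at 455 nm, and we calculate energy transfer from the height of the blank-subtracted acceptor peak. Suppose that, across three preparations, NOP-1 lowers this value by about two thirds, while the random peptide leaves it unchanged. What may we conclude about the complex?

Reading energy transfer from the height of an acceptor peak works for optically thin solutions, in which every sample receives the same excitation light. An ordinary peptide meets that condition because it is colourless. Dabsylated NOP-1 does not, since dabsyl is an azo dye whose broad absorption band peaks close to 455 nm. The plain random peptide does not control for this.

Taking a rough extinction coefficient of 30,000 per molar per centimetre, 100 µM dabsyl gives an absorbance of about 0.9 across 3 mm, or 0.45 to the centre of the cuvette. Only about 35% of the excitation light reaches that point. The acceptor peak should therefore fall by roughly two thirds even if every complex stays intact. Blank subtraction removes background emission but cannot restore absorbed light.

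Dabsyl could also quench Alexa Fluor 488 directly. Free peptide at 100 µM is too dilute for much collisional quenching, but peptide bound to ETR1 near the donor could divert energy from the acceptor without displacing EIN2. That contribution depends on the binding geometry, and simple absorption already accounts for about the whole decrease.

The result therefore does not show that NOP-1 separates the proteins. The likeliest explanation is an inner filter effect, with the complex possibly unchanged. This can be checked by measuring absorbance at 455 nm and adding NOP-1 to labelled EIN2 alone, whose weak, directly excited emission should fall by a similar fraction. A dabsylated random peptide at matched absorbance should also reproduce the loss. Disruption is best tested with unlabelled NOP-1, recording both peaks: true separation should raise donor emission as acceptor emission falls, whereas filtering lowers both.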